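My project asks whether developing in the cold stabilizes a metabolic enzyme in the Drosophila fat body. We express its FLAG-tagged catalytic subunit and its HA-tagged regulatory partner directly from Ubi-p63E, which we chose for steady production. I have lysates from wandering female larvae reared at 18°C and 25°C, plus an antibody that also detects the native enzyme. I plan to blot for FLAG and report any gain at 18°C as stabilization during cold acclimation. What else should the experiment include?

A band on your blot reflects the balance of transcription, translation and degradation, and cooling need not slow them equally. Ubi-p63E does not guarantee a constant supply. MSL1 and MSL2 co-expressed from it at 86Fb can be more abundant at 18°C than at 25°C, which runs against what GAL4/UAS users expect. Larvae kept cool, as they routinely are for polytene spreads, may thus hold extra transgenic protein. A stronger FLAG band alone would not show that your enzyme is stabilized.

This expectation rests on one genotype at one site, and neither its size nor its cause is settled. Test your constructs as follows.

1. Add the most informative control, an unrelated reporter driven by the same promoter at the same landing site. Rear it beside your line and wild-type flies at both temperatures, on at least three separate occasions.
2. Dissect fat body from wandering females, matching developmental stage and transgene copy number.
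3. Probe for both subunits, the reporter and the native enzyme. Run a twofold dilution series on each gel, and check your loading control against a total protein stain.
4. For each protein and rearing, compute R = (signal/loading control at 18°C)/(signal/loading control at 25°C). A confidence interval for mean log R that lies above zero supports an increase.
5. Measure transgene RNA in matching samples.
6. Repeat the blot without the regulatory subunit transgene. A stabilizing partner that rises in the cold could pull the catalytic subunit up with it.

If the reporter rises too, suspect a general effect on the expression system. If RNA rises, increased production may explain the band. If the native enzyme rises in wild-type larvae while the reporter stays level, your acclimation idea gains support, though a claim of stabilization still requires measuring protein turnover. Run any later comparison of enzyme variants at one shared temperature.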